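Faint calcium responses in cultured locust neurons are easily blamed on sick cells. In fact, these neurons rapidly eject several common indicator dyes or sweep them into internal compartments, away from the calcium they should report. Putting a molecule into a cell does not ensure that it is available where it is needed.

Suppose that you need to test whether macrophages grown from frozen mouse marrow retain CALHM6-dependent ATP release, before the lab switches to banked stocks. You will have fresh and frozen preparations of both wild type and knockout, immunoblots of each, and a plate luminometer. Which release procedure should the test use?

These blots establish presence without position, and anything shut in the wrong compartment will read low. For the dye the right place is the cytosol, and for CALHM6 it is the cell surface. An assay that leaves the channel inside could make good stocks look inactive.

A dye can be replaced, whereas CALHM6 probably has to be recruited by activating the cells. Do not borrow the short calcium-free incubation used for CALHM1, which detects nothing from even well-expressed CALHM6.

1. Seed resting cells at matched density in ordinary calcium-containing medium.
2. Give every well 1 mM ARL 67156 to restrain ATP hydrolysis. At the same time, give half of them 50 µg/ml poly(I:C) and 100 ng/ml LPS.
3. Measure supernatant ATP after three hours at 37°C, with no intervening wash.
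4. Calculate the wild-type rise minus the knockout rise, and compare this between fresh and frozen stocks.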